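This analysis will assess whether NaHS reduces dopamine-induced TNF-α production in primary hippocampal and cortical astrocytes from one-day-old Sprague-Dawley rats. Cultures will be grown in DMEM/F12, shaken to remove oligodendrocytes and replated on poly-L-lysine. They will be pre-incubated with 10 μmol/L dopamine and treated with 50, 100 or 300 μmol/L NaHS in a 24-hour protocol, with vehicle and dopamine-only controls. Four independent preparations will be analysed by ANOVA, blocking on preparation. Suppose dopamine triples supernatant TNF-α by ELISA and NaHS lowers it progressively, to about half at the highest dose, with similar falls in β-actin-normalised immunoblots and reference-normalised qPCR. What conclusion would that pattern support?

My first question is whether the NaHS wells simply contain fewer living cells, since supernatant ELISA does not correct for that. Cell loss alone would require roughly half the cells to disappear at the top dose. That is unlikely at 300 μmol/L, given that sulfide dissipates quickly from culture medium. More decisively, losing cells would lower β-actin and reference RNA along with TNF-α, leaving the normalised values largely unchanged, whereas here they fall too.

Could the normalisation itself mislead me? NaHS would have to roughly double both β-actin and the reference transcript per cell, which is implausible and would still leave the ELISA unexplained. Likewise, sulfide interference with the ELISA could not explain lower mRNA. The dopamine-only wells share the preparation, medium and timing, so I see no substantial unmatched difference besides NaHS.

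I would conclude that NaHS dose-dependently reduces dopamine-induced TNF-α expression and release in these astrocyte cultures, to about half the dopamine-only level at 300 μmol/L. That is roughly 1.5 times vehicle, so the suppression is partial. A parallel viability measurement would be useful confirmation, but cell death is a poor explanation for this pattern. The data support reduced production without identifying the pathway responsible.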